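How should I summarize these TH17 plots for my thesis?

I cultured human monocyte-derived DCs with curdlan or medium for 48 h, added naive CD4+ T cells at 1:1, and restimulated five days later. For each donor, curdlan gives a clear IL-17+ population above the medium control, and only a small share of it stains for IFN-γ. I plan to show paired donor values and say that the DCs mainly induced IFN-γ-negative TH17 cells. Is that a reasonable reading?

Yes, it is. This assay can mislead when T cells go in just a few hours after the curdlan. At that stage the DCs have yet to activate TGF-β, so IFN-γ co-production comes out high and gets mistaken for a property of the stimulus. Your DCs had 48 h before they met any T cells, which allows for that delay. Mostly IFN-γ-negative TH17 cells are what one would expect, and you can go ahead with the data you have.

Make two panels. In the first, plot IL-17+ cells as a percentage of live CD4+ T cells, joining each donor's medium and curdlan values with a line. In the second, plot the share that also makes IFN-γ, which is the double-positive count divided by the whole IL-17+ count. If the medium wells contain very few IL-17+ events, flag their ratios as unreliable.

For the results section, you could write, "Monocyte-derived DCs primed with curdlan for 48 h induced predominantly IFN-γ-negative TH17 cells from naive CD4+ T cells." Put the number of donors and the restimulation conditions in the legend.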